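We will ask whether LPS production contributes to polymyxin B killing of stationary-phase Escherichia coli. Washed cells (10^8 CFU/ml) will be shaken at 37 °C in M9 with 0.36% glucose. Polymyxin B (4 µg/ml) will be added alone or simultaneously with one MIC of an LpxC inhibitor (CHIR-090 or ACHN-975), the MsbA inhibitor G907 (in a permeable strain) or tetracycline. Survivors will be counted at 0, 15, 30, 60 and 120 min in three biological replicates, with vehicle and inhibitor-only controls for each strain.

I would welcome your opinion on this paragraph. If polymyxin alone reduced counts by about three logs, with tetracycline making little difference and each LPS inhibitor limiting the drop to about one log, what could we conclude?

The first consideration is whether polymyxin could run short. At 4 µg/ml, or about 3 µM, there are roughly 2 × 10^7 molecules per cell against a few million LPS molecules. This severalfold excess makes depletion unlikely, particularly when inhibitors are restricting new LPS production.

Simultaneous addition also creates a race. Polymyxin binds within seconds to minutes, while the inhibitors must enter and curtail LPS supply. However, precursor pools are small and should drain within roughly minutes, whereas starved cells must resume metabolism and killing probably takes tens of minutes. Late or partial inhibition would understate protection, so it cannot explain survival rising from 0.1% to 10%.

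Protection might instead reflect general growth arrest, but tetracycline at a comparably growth-inhibitory dose barely protects. One MIC need not abolish translation, so this argues against growth arrest without excluding every role for protein synthesis.

Provided inhibitor-only counts remain steady and G907 is compared within its own strain, the roughly hundredfold protection supports the conclusion that ongoing LPS synthesis and transport contribute substantially to polymyxin B killing of glucose-fed stationary-phase cells. Agreement across two targets makes off-target effects unlikely. The remaining log of killing could reflect incomplete inhibition or a route independent of LPS production.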